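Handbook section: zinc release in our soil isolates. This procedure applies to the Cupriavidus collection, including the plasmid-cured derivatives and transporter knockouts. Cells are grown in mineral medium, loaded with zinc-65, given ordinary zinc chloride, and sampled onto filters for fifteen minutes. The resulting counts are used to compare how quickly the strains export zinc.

1. Determine every strain's half-inhibitory concentration for growth (IC50). Knockouts can be over a hundredfold more sensitive, so one standard chase may overload some.

2. Test several chases, starting near a tenth of the IC50 and well above the tracer. Stronger chases can slow label loss through inhibition or internal dilution.

3. Measure total cellular zinc by ICP-MS before and after each chase, because counts miss unlabeled accumulation.

4. Calculate the remaining fraction of tracer uptake, (Km + L)/(Km + L + U), from uptake constant Km, tracer concentration L and chase concentration U. Continuing uptake makes efflux a net rate, so run a parallel 100 µM EDTA chase, which adds no metal.

5. Fit C(t) = C0 × exp(−kt). Report k × C0, k and the fraction retained beside an unchased control, because an overestimated C0 inflates the rate.

6. Lower any dose that slows label loss while total zinc soars. Total export need not have fallen. Evidence for the slowdown is narrow, so check each strain, particularly strong exporters.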